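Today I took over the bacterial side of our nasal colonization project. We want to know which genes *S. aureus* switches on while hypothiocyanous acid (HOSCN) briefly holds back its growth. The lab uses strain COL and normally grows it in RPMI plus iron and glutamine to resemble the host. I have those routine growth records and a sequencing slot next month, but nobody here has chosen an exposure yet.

What I need first is a stall that I can actually reach with a weak, enzyme-generated stock. Our usual medium sounds ideal, having few reduced thiols to soak up oxidant. Nevertheless, COL keeps growing in it at 250 µM, whereas LB cultures halt for around 60 minutes at 135 µM and 120 minutes at 250 µM before regaining their usual rate. Perhaps RPMI consumes HOSCN, or perhaps it makes cells more tolerant. Either way, LB is my starting point.

On the morning of the experiment, I'll run the lactoperoxidase reaction, filter off the enzyme and assay the filtrate against 2-nitro-5-thiobenzoate. In a 1 cm cuvette, the fall in A412 times the dilution factor, divided by (2 × 14,150), gives mol/L.

Because the lab values RPMI, I'll begin by giving cultures in each medium my largest dose from that single preparation. Inhibition confined to LB would implicate the medium and justify switching. Two unaffected cultures would make me doubt the preparation.

For the titration, I'll raise three separate LB cultures to OD540 0.5, holding that fixed because more cells clear more oxidant. Aliquots get 0, 95, 135, 175 or 250 µM once, with buffer equalizing the volumes. I'll keep reading for four hours so that I don't mistake a long pause for permanent arrest. The dose I want keeps cells stalled well beyond RNA collection at 30 minutes, and 175 µM should do it.

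Two checks come before library preparation. Colony counts at collection must be no lower than before dosing, as regrowth can conceal deaths. The reductase transcript *merA* should also rise about 30-fold by Northern blot, which corresponds to roughly 100-fold in sequencing.

I must not oversell this at lab meeting. The evidence extends only to COL and to 250 µM, and cells growing normally in RPMI may still respond transcriptionally. I'll titrate again if strain, density or medium changes, and I won't carry the ranking over to hypochlorous acid.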